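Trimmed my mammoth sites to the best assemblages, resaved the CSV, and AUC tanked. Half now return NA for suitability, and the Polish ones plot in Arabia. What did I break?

You've almost certainly swapped latitude and longitude. A site near Kraków at 50°N, 20°E becomes 20°N, 50°E, which is in Saudi Arabia. Other sites land in the sea or off the raster and return NA, while the rest pick up the wrong climate and drag down the AUC.

Compare one Polish row with the original file, where latitude should be about 49 to 55 and longitude about 14 to 24. If the values sit under the wrong headers, correct the headers. If they look right, the column order probably changed and your script reads by position. Most spatial tools expect longitude first, so select by name, for example sites[, c("lon", "lat")] in R. If only some rows are reversed, recover their coordinates from the original by site ID.

Then plot all the sites over the raster and extract again. Any remaining NAs are probably coastal sites just off the land mask or coordinates mangled during the save. If the file looks damaged, go back to the original and do the trimming in your script.

Rerun the AUC, refitting first if these sites were used for training. It may still shift with fewer sites, but the current score tells you nothing about your selection.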